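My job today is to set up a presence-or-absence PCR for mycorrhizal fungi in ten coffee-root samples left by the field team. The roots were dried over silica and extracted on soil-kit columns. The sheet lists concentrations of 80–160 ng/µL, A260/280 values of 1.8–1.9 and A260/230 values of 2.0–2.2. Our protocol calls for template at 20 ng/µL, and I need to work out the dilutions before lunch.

Absorbance readings come from everything in the tube that absorbs ultraviolet light. When coffee phenolics carry over, they inflate the concentration and depress the ratios, tempting people to discard kit extracts that would still amplify. In that case I would let a trial PCR decide.

My ratios are those of clean nucleic acid, so there is no sign of that carryover. I will take the sheet at face value, divide each reading by 20, make the resulting four- to eightfold dilutions, and run the usual PCR with positive and no-template controls.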